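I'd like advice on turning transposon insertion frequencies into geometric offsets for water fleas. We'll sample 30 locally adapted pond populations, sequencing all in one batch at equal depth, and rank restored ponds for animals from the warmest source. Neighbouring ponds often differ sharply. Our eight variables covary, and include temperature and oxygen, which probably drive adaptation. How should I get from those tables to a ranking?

Uneven detection of insertions is the familiar concern, but a single batch at equal depth largely deals with it. Less obvious is that you need a weight for each of several covarying predictors, from a modest number of independent units. Estimating them simultaneously relies on the few cases where they diverge, so the weights absorb those cases' accidents.

Your units are thirty ponds, however many insertions you score. A joint model would probably add spurious mismatch to some restored ponds, pushing good ones down the list. That expectation comes from SNP simulations, so treat it as provisional for transposons.

I would give every variable its own latent factor mixed model and combine the effects afterwards. Overlapping effects get recounted, but the ranking can still improve. Standardize the variables, applying that scaling to the restored ponds, and choose K from a genetic principal component analysis. With frequencies in Y and environments in X, run `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B` in LEA for each variable k. Bind the outputs into B, and rank by dᵀBᵀBd/L, lowest first, for L insertions and environmental differences d. Rebuild B without each sampled pond in turn to see which placings hold.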